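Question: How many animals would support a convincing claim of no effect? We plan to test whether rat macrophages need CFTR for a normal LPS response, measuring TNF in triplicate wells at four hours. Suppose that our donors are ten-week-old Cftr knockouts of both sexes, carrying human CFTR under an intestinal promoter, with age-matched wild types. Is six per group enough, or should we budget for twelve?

Best answer: Either number assumes that a promoter stays off where it is supposed to. Nominally silent genes often make enough product to matter. In resting cultures of the microbe Haloferax, an uninduced promoter can supply enough self-assembling fluorescent protein to put spots in most cells.

If your intestinal promoter is active in macrophages, both groups could have CFTR, and extra rats would only make a misleading negative more precise.

For rats, that is just a suspicion. But macrophages from gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice do express the human transgene, so their normal responses don't establish that CFTR is unnecessary.

Obtain donors without the rescue construct if you can. Before fixing group size, test the macrophages by RT-PCR for both the disrupted rat region and human CFTR. Use DNase-treated RNA, a positive control for each species and reactions without reverse transcriptase, and check protein with an antibody recognising both forms. Base your power calculation on a pilot with cells shown to lack both.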